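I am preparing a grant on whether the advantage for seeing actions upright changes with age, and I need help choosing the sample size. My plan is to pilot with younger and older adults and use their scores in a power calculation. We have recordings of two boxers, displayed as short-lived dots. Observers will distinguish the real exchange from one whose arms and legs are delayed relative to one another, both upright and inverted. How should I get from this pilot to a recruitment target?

Your scores will come from two thresholds, each measuring how far joint trajectories must be shifted in time before an observer can tell an altered fight from an intact one. Their ratio depends on which joints are shifted together, and your power calculation inherits that choice.

Delaying complete limbs seems a natural way to disturb the body's configuration. With two fighters in short-lived dots, however, it yields about equal upright and inverted thresholds. You would be sizing a study of the upright advantage around a task that shows no detectable advantage. Give the joints within each limb different offsets instead. Upright thresholds are then about half as large, while inverted ones stay near the whole-limb level.

Run the pilot as follows.

1. Remove the head from each boxer and retain three randomly chosen limbs of three joints each.
2. Draw three random time offsets. Within every retained limb, allocate one to each joint in random order, so that hip, knee and ankle, for example, are out of step. Leave the intact alternative's timing alone.
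3. Display each alternative for 1.5 seconds. Sample the 18 retained joints with nine dots, moving each dot to another joint after 120 milliseconds. Keep viewing conditions the same for both, and invert both on inverted trials.
4. Vary the spread of the offsets and locate 75 percent correct in each orientation.
5. Calculate each person's inverted threshold divided by their upright threshold.

This display ordinarily gives a group average near two, with differences between individuals. Take the variability for your calculation from your own younger and older pilot groups. Then choose the smallest age difference in the ratio that would matter to you, and set the recruitment target to detect it with the within-limb task.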